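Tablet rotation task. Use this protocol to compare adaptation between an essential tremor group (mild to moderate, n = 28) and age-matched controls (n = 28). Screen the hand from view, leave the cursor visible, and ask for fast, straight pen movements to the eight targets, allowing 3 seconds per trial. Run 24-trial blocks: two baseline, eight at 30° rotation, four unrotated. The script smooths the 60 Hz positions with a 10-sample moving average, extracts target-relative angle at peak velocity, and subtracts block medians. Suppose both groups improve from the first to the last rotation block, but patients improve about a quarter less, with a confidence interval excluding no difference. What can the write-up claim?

My first concern is that tremor could pass for poor learning, so I'll follow the angle from hand to score. The pen records intended direction plus an oscillation of roughly 4 to 12 Hz. Averaging ten samples at 60 Hz cancels 6 Hz and substantially weakens the rest of that band. What survives can shift the velocity peak or deflect the angle, but in either direction, so little remains in a 24-trial median. Subtracting blocks then removes any stable bias. If controls improve by roughly 15 to 20°, I would need a directional artefact that changes by 4 to 5° during training, which mild to moderate tremor is unlikely to supply.

Could slower patients instead steer using the visible cursor? Three seconds allows corrections, but in fast reaches these mostly follow peak velocity and are left out of the measurement. The recorded times to peak velocity can document that.

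I would write that the essential tremor group showed reduced visuomotor adaptation, improving about a quarter less than controls across the rotation blocks, and give the confidence interval. I would show the learning curves and aftereffects alongside, without claiming that this score isolates implicit learning or establishes a cerebellar cause.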